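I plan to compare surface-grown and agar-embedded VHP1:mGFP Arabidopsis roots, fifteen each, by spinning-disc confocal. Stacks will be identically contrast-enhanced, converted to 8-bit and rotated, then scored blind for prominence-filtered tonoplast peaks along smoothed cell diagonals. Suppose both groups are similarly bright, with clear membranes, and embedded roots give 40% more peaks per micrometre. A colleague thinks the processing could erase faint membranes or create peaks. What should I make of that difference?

Your count responds to each place where the diagonal crosses a resolvable, GFP-labelled membrane. More folds or compartments give more peaks, but noise can add some, and blur or clipping can remove some. If the vacuoles were really alike, you would expect similar counts unless one of those errors favoured one group.

Your colleague's mechanism is possible in principle. Contrast enhancement can clip faint signals, and a fixed prominence threshold can miss membranes in dim images or accept noise in grainy ones. To explain your result, though, it would have to erase nearly three in ten crossings only in surface-grown roots, or add two false peaks for every five real ones only in embedded roots. With similar brightness, clear membranes and identical settings, there is little basis for such an imbalance. The 256 levels of an 8-bit image are ample for clear peaks, while rotation and smoothing mostly suppress noise and merge close neighbours. That merging would tend to undercount the more convoluted vacuoles and shrink the difference. Any extra blur from overlying agar would probably do the same.

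The other thing to consider is which cells you compare. Peaks per micrometre can rise because cells are shorter or younger, even without extra crossings per cell. This would need a substantial mismatch, with diagonals nearly 30% shorter to explain everything, and nothing you describe suggests one. Your existing line lengths and raw counts will show whether it contributes.

I would read the 40% as a real increase in tonoplast crossings per unit length, consistent with more folded or subdivided vacuoles in embedded roots at comparable positions. It does not distinguish folding from fragmentation, but processing is an unlikely cause. Overlaying the detected peaks on a few original images from each group should be enough to address your colleague's concern.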